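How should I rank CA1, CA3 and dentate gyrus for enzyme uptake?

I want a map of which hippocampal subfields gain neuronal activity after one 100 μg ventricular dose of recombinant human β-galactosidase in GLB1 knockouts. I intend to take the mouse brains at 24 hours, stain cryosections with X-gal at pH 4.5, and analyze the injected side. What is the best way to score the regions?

The obvious move is to outline each subfield and measure its blue area, but on your schedule you would probably be ranking vessels. One day after dosing, the activity surrounds vessel-like structures. Hippocampal neurons stain at 48 hours, so build the map from that time and do not call a subfield unreached from earlier sections.

Start with two or three dosed mice at 24 hours and as many at 48. Stain them side by side with wild-type and undosed knockout tissue, and include a neuronal marker. For each subfield, divide the number of blue, marker-positive cells by all marker-positive cells, leaving out vessels. Use the same score in the full cohort.

Is waiting 48 hours certain to give you a usable map? No. The timing was read from micrographs without measurement, and it may not hold in every mouse or subfield. That is why the small run comes first. If it confirms neuronal staining at 48 hours but not 24, collect the mapping cohort at 48 and label the map with that time.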